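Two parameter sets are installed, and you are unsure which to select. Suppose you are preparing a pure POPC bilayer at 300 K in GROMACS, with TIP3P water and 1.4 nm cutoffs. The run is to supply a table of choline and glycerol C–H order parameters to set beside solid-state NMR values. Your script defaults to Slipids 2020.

Check which part of the lipid your result concerns. The original POPC parameters are needed for questions about the esters or the sn-1 chain, since the update degrades that chain's order and levels the ester depths with no sign in the area.

Your table covers headgroup and glycerol order parameters, for which the update is closer to NMR overall. Agreement there does not guarantee correct glycerol conformations, but you are reporting only the order parameters. Leave the default in place and run with Slipids 2020.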